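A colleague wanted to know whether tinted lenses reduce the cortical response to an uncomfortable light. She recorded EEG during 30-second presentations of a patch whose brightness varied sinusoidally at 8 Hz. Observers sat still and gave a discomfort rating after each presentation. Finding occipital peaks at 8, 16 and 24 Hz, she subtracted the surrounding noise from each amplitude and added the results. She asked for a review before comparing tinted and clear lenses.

Peaks like these arise because the visual system responds nonlinearly to flicker. Its output repeats with the light but is not a pure sinusoid, so the sensory response is spread over the driving frequency and its multiples.

Adding those multiples becomes risky when a stimulus takes around ten seconds per cycle and observers follow it with a continuous rating. Their judgments and hand movements then repeat with the stimulus and can contribute harmonics of their own. Such a design calls for scoring only the fundamental, unless the higher peaks remain when nobody is rating.

Here the patch cycled eight times per second, and the observers stayed still until it ended. No rating activity was locked to the flicker, so her sum is a reasonable measure of the visual response.

She should proceed as planned, using the same electrodes, harmonics and neighboring noise bins for both kinds of lens. A paired comparison of each observer's summed amplitudes will answer her question, and she needs no extra recording sessions.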